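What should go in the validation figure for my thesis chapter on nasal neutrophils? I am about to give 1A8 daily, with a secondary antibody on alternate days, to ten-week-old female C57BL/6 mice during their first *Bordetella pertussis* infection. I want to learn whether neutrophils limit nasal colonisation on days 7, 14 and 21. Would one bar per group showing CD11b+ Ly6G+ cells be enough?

That bar could suggest successful depletion while one population remains. With this regimen, nasal Siglec-F+ neutrophils stay reduced, whereas Siglec-F− neutrophils drop less reliably. Why is still an open question. Findings also vary from lab to lab, so make your figure a test of the pattern in your model.

Show the two subsets separately at each harvest, beside infected controls given isotype and the same secondary. Label circulating cells with intravenous anti-CD45 ten minutes before euthanasia. Stain surface markers with Siglec-F in its own channel, then fix, permeabilise and stain Ly6G inside the cells, because 1A8 hides it on the surface. Split the CD11b+ Ly6G+ cells without intravenous label by Siglec-F.

From absolute counts, plot 100 × (1 − treated mean / same-day control mean) for each subset, with confidence intervals and a threshold chosen in advance. Call any interval crossing that line inconclusive. If either subset falls short, leave its role open and do not attribute the outcome solely to the other.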